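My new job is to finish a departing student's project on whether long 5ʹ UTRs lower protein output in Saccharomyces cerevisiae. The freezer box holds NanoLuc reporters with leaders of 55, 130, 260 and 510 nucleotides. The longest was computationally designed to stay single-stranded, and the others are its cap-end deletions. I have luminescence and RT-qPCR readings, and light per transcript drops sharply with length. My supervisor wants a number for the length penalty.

Curves like this begin with an optimizer that avoids pairing by skewing base composition. That can scatter repressive C-rich motifs along the parent, so each deletion removes inhibitors along with distance. Each also puts new sequence beside the cap. Together, these changes could make a roughly twofold penalty look several times larger, although their separate shares are unknown.

First I will count the reported motifs in all four leaders. Even composition is no reassurance, because expected copies are roughly length times the product of the motif's base frequencies.

For a number I can defend, I need new constructs. I will fix the first 45 nucleotides and the start context, then evolve an unpaired, nonrepetitive spacer between them, rejecting any leader with repressive motifs or upstream start codons. Each shortened version needs its junctions, adenine tracts and whole-mRNA pairing checked again. An independently designed 260-nucleotide leader will test for quirks, though it cannot reveal a bias in my rules.

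Then I will map transcript starts and remeasure light per transcript. The twofold expectation has narrow support, so I will report whatever the rebuilt series gives.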